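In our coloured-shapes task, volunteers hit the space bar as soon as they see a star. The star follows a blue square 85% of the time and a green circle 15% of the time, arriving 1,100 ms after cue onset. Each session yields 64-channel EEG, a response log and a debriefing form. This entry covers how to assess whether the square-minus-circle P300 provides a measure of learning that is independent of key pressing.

The speeded response matters here, because volunteers who understand the square prepare only sometimes. A simple subtraction may reflect how often they do so and understate their knowledge.

1. Label cues preceding correct detections with response time (RT). Split by phase and reported awareness, since knowledge differs.
2. Extract the parieto-occipital P300 (300–600 ms) and, to index preparation, the central contingent negative variation (600–900 ms).
3. **Equalise speed.** Within volunteers, pair each circle with the nearest-in-time unused square within 5 ms in RT. Average square minus circle. Repeat at 10 and 15 ms.
4. **Isolate speed.** Pair squares from the fastest and slowest thirds, and average fast minus slow. Unaware volunteers control for alertness.
5. Compare both with the unmatched difference using participant-grouped intervals. Cluster-based permutation tests catch effects elsewhere.
6. Review RT balance and pair counts, because matching favours cue-ignorers and sparse pairs hide small effects.

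If only step 4 reproduces the difference, report cue use and assess knowledge by debriefing. If step 3 holds throughout, report sensitivity beyond speed. Other groups get varying results, so check every dataset.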